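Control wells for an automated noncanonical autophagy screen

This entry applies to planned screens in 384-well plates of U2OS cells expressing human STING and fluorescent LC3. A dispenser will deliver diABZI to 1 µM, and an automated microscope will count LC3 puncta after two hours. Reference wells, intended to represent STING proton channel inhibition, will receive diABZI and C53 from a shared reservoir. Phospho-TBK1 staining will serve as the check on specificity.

The shared reservoir exposes cells to C53 before STING has moved. In U2OS cells, this strands STING in puncta and keeps it from the Golgi, a failure that phospho-TBK1 can miss. Most LC3 puncta arise on post-Golgi vesicles, so low counts in these wells could simply reflect failed transport.

1. Give C53 its own dispensing pass, 60 minutes after diABZI. This lets STING reach the Golgi and still blocks lipidation, probably by stopping proton flow.
2. Keep fixation at two hours after diABZI, and do not let the second pass slip toward that time. By then, C53 does not reverse lipidation.
3. Run a pilot plate with diABZI only, C53 only, the mixture and the staggered pair at screening doses. Labs do not all see the same transport defect, so verify it locally.
4. Fix pilot wells at intervals over 0–120 minutes and stain STING with Golgin97. Avoid TGN46, which leaves the Golgi as STING arrives.
5. Adopt the staggered wells as the reference once they show Golgi entry, Golgi exit and suppressed LC3 puncta.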